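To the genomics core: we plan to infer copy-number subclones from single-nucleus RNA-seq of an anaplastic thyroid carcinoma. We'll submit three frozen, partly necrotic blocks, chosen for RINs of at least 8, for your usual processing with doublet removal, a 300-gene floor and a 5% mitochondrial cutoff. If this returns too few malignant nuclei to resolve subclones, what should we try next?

Most people would blame degraded RNA, but your RIN requirement makes that unlikely.

We would look at what gets excluded before identification begins. A limit designed for typical material can shut out an entire atypical class, leaving no trace in the output. Peptide searches do this when they allow only two uncut sites and so never score the long products of a hurried digest.

Here, copy number is never inferred for nuclei above 5%. In this cancer, death within the tissue can put much of the malignant population there, so you might think subclones were missing when they had been sequenced.

Before sending more tissue, have us refilter at about 50%, a provisional ceiling. We'll subcluster the mitochondria-rich nuclei and check their lineage and copy number. Please stain adjacent sections for cleaved caspase-3 to test whether death preceded isolation. We'll then drop low-complexity, unidentifiable clusters and call subclones with and without the supported additions.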